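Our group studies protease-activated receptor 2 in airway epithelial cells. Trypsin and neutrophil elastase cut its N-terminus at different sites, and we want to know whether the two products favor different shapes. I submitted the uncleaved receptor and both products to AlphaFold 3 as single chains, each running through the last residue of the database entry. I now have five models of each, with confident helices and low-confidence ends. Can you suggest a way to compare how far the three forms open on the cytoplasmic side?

A low-confidence segment can change where AlphaFold 3 places the confident parts of a model. In a receptor predicted alone, the disordered C-terminal tail can settle where G protein or arrestin belongs, which is expected to favor an open bundle. Ignoring or erasing those residues leaves the helices where they were, so you need fresh predictions without the tail.

Begin by displaying your existing models in full. Tally those with tail in the cavity and see whether they are wider than the others. There is no dependable figure for how often this happens or how far it moves the helices.

Next comes the essential change. Locate the end of helix 8 from related structures and the pLDDT decline, and stop all three sequences at the same residue just beyond it. Make sure that helix 8 remains folded and that moving the boundary slightly preserves your answer. Start the uncleaved form after its signal peptide and each product at its newly exposed residue.

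Generate 100 models per form from 20 seeds of five, both with and without the tail. Note any N-terminal docking in the ligand pocket, including partial docking by the uncleaved form.

For every model, take two Cα distances across that pocket and two on the cytoplasmic side, using generic positions 3.50 to 6.36 and 5.58 to 8.47. Draw a two-dimensional histogram for each pair, with active and inactive experimental structures as landmarks.

If a form narrows once shortened, the tail is implicated. If it stays open, consider its docked N-terminus or the predictor's training bias, because truncation need not close a receptor.

Finally, compare the shortened trypsin, elastase, and uncleaved ensembles. Their differences suggest what to test with recruitment assays or mutations, but their proportions do not tell you how long a real receptor spends in each state.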